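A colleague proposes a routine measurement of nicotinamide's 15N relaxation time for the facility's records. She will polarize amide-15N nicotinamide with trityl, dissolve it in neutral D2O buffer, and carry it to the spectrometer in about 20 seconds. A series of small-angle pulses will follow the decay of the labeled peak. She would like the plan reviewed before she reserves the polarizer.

The point to examine in a plan like this is which nitrogen supplies the signal. On at least one dissolution system, nicotinamide's ring nitrogen loses all observable polarization during neutral transfer, even in D2O or with a transfer magnet, and keeps it at pH 12–13. That finding is not uniform across laboratories, so anyone detecting the ring should compare neutral and basic transfer locally, counting any loss from neutralization.

Her label is on the amide nitrogen, which survives transfer in neutral D2O. Base would solve no problem for her. It would slowly hydrolyze the compound, and returning to neutral pH would add a mixing step and a delay. She can follow the ordinary procedure.

1. She should prepare the neutral D2O buffer and record its composition and pH reading, since the relaxation time applies to those conditions.

2. She should tune the probe, calibrate the pulse angle and locate the amide resonance with a thermally polarized reference.

3. She should polarize the sample until the buildup levels off, dissolve it, and carry it along the usual route, noting the delay.

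4. She should start acquiring immediately, using a fixed small flip angle θ and a fixed repetition time TR, and continue until the peak approaches the noise.

5. She should integrate the amide peak and fit an exponential decay to obtain the apparent time constant Tapp. The pulses also consume polarization, so the corrected value follows from 1/T1 = 1/Tapp + ln(cos θ)/TR.

6. She should record the field, temperature, concentration and final pH, and repeat the dissolution to judge reproducibility. The entry should state that the value belongs to the amide nitrogen in D2O.

The plan is approved as written, and she should reserve the polarizer and dissolve in neutral D2O.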